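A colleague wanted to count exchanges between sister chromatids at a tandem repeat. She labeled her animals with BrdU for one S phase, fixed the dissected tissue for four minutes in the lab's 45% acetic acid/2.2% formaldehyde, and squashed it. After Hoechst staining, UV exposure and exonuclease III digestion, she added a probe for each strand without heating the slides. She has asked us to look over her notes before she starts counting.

She should prepare new squashes, fixing for 4–5 minutes in **13% acetic acid/4% formaldehyde**. Even four minutes in 45% acid can damage DNA enough for probes to bind independently of BrdU, probably because the breaks let exonuclease III digest either strand. Signal on the wrong sister could then imitate an exchange or hide a real one.

Before counting, she should take unlabeled tissue through every step and confirm that it is essentially blank. The 13% recipe comes from practical experience with fly testes, so her tissue may need still less acid.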